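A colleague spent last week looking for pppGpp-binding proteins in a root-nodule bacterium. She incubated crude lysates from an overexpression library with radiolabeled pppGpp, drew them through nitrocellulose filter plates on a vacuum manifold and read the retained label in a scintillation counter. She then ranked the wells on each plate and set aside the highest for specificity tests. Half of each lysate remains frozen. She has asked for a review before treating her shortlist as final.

**Review:** The shortlist may be incomplete. Filters also retain GTP-binding proteins carrying pppGpp, and their counts can bury a selective binder. Testing only the top wells cannot recover it.

She should rerun the entire library with 100 µM unlabeled GTP, score each plate and run separately, and keep anything more than 2.5 standard deviations above its plate mean in either run. Her first run still matters for targets that bind both nucleotides.

The gain is unproven on filters, so she should first check that GTP lowers empty-vector and GTPase counts while sparing a known selective binder.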